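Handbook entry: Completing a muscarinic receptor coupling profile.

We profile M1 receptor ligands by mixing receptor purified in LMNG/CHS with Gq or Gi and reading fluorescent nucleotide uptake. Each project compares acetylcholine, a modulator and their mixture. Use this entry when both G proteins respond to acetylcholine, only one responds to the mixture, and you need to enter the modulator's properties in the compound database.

Detergent can erase coupling to one partner under one ligand condition, even when CHS is included and all other wells behave. Step 3 therefore matters most.

1. Find the temperature that leaves half of radioligand binding after 30 minutes. Work well below it to limit receptor decay.
2. Assay each G protein with buffer, acetylcholine, modulator and the mixture, titrating to saturation to exclude underdosing. Begin with 20 nM receptor, 100 nM heterotrimer and 100 nM BODIPY-FL GTPγS for 10 minutes at 15 °C.
3. Run everything again with the same batch in 12% DMPC:CHAPSO (2.8:1) bicelles. Controls in detergent cannot expose an effect of the environment they all share.
4. Apply Dunnett's test against each environment's own buffer wells, because basal activity can differ.
5. Check the full-length receptor in cells. Include the mixture, since that is where the response vanished.
6. Enter "environment-dependent" if lipid restores the response, or "selectivity supported" if lipid and cells both lack it. Until then, enter "absent in LMNG/CHS, possibly for lack of a bilayer, lipid test needed". The detergent effect is thinly documented, so do not assume it either.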